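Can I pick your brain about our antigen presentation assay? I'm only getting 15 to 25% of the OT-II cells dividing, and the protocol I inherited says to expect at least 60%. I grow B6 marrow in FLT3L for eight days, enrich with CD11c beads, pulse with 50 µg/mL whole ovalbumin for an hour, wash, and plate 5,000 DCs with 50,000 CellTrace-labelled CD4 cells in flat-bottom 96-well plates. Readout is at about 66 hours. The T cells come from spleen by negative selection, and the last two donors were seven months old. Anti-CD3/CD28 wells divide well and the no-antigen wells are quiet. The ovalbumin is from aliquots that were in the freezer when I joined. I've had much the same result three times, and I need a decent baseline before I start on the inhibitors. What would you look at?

My best bet is too little antigen, since an hour's pulse is modest for FLT3L DCs and OT-II cells are fairly insensitive. Leave 100 µg/mL ovalbumin in throughout, use round-bottom wells with 10,000 to 20,000 DCs, and read at 72 to 96 hours.

Alongside, run your current conditions and wells with 1 µg/mL OVA 323-339 peptide.

- If only peptide works, titrate fresh, low-endotoxin ovalbumin. Check your cDC2 fraction too, as CD11c beads also collect poorly presenting pDCs and precursors. The precursors can be MHCII-high and SIRPα+, so count only CD115− CX3CR1− cells in that gate as cDC2s.
- If peptide also fails, stain for Vα2 and Vβ5 and try a 6 to 12 week donor. Anti-CD3/CD28 doesn't test specificity.

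If the T cells check out, mature the DCs overnight with LPS or CpG. Should your inhibitors require a pulse, try 250 to 500 µg/mL for two to four hours.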